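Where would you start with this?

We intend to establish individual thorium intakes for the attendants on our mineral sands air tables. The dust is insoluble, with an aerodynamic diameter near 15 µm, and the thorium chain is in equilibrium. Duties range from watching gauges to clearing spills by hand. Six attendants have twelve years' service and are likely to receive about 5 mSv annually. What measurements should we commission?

Many people would fret about converting gross alpha counts to thorium-232, but with the chain in equilibrium you can divide by six.

I would look harder at the fact that one job title covers very different activities. Sampling the environment of a typical member tells you little about the extremes, particularly if the instrument also misses part of what people take in.

Spill clearers may breathe more air, and dustier air, than gauge watchers, while seven-hole heads can read twofold low or worse at your particle size. These are probably among the reasons that bioassay in this industry can yield three to four times the air-derived intake. Air records alone could leave your most exposed attendants overlooked.

Commission both kinds of measurement. Everyone needs air sampling with a size-validated head, corrected for self-absorption, with groups split by duty where exposures differ and breathing rates matched to effort. For the six, confirm detectability and then arrange repeated 24-hour urine ICP-MS against unexposed controls. Add lung counting if burdens should reach roughly 10–30 Bq, since it depends much less on the assumed dissolution rate. Convert both with ICRP Type S models and compare them with the same twelve years of air estimates.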